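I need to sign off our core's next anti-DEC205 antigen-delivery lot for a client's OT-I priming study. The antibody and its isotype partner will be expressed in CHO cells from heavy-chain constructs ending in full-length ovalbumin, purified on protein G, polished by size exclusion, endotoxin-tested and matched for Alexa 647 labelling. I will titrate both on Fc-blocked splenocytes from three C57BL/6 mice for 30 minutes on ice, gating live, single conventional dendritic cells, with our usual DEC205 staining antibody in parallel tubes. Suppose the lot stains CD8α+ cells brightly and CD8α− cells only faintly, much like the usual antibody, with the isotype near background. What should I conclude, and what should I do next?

Bright CD8α+ cells and faint CD8α− cells are what DEC205 expression in spleen should give. Fc receptor binding is an unlikely explanation with the cells blocked and the isotype near background. Ovalbumin glycans could engage lectins, and Alexa 647 can make proteins sticky, but my isotype carries the same cargo and dye load, so it would show either effect. Size exclusion and endotoxin testing already address aggregates and unintended adjuvant activity. I would be confident that the lot binds specifically.

For our usual staining antibody, that would settle things, because binding is its whole job. This lot also has to deliver SIINFEKL, which sits in a domain at the opposite end of the heavy chain from the binding site. If CHO proteases clipped the fusion junction, the antibody would still bind protein G, take up dye and stain just as well. Size exclusion should remove much of the bare 150 kDa IgG from the roughly 240 kDa fusion, but molecules missing one ovalbumin could share the main peak. I think serious clipping is unlikely, though nothing in my flow data would reveal it, and the client would see it as weak priming.

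Staining on ice does not show uptake either. However, internalisation is normal behaviour for DEC205 and unlikely to vary between intact lots that bind equally well, so I see no need for my own OT-I experiment.

I will record the result as specific DEC205 binding, then run a few micrograms of both proteins on a reducing Coomassie gel. If both heavy chains sit near 95 to 100 kDa, with little at 50 kDa or in between, and endotoxin is within specification, I will sign off the lot.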